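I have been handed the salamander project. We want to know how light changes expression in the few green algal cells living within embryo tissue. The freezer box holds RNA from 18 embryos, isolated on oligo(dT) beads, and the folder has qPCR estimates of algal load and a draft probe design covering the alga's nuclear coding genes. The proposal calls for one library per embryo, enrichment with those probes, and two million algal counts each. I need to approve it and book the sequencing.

The standard move is to make a library from the RNA as supplied and let capture do the cleaning. Its weakness appears when that input is total RNA and the target is a eukaryote. Multimapping rRNA can then persist, leaving only 20-30% of mapped reads countable, especially with a rare target, however clean a bacterial capture might look.

But this RNA came off oligo(dT) beads. It is already poly(A)-selected, so the great excess of rRNA is gone. The nuclear messages we want have tails, and there is no bacterial target needing a total RNA portion. I have nothing to split or reselect, and I will go ahead with one library per embryo as proposed.

Before ordering probes, I will make sure they come from the annotation I will count against, since anything unbaited will mostly vanish. I will also do the routine screen against algal and salamander rRNA and strike any gene overlapping rRNA from my count list.

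For the booking, I need desired counts divided by the product of the target-mapped and coding fractions. The ordinary coding range for selected material is 0.45-0.55, and with so few algae I will take 0.45. My placeholder for the mapped fraction is 0.4. That makes 2 million / (0.4 × 0.45), or about 11 million reads per embryo, before I add room for duplicates.

Those planning figures are loosely established, and capture behaves differently from lab to lab, so the embryo with the lowest algal load goes first. I will map it to salamander and alga together, leave multimappers in, and note the target, coding, multimapping and rRNA fractions. I expect little rRNA. The measured values will replace my guesses in the booking.

Once the full set is back, I will thin the reads to several depths and confirm that the tally of detected genes has stopped climbing. The proposal can be approved as written.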